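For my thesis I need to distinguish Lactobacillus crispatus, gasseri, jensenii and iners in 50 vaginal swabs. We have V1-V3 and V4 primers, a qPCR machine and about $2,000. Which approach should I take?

I'd use four species-specific qPCR assays. They separate these species, give you absolute quantities and should cost roughly $1,000 to $1,500, including extraction.

- Extract with bead beating or lysozyme plus mutanolysin, since lactobacilli are tough to lyse, and include a blank swab in each batch.
- Choose published assays validated on vaginal samples, and add a total bacterial 16S assay to estimate how dominant each species is.
- Start with 10 µL SYBR reactions, 300 nM primers and 2 µL DNA, using the published cycling conditions and a melt curve. Five assays in duplicate come to about 700 reactions with controls.
- Run tenfold standards from 10 to 10 million copies, aiming for 90 to 110% efficiency. Synthetic fragments save you growing L. iners, which does not grow on ordinary MRS.
- Test each assay against the other three species, and dilute a few extracts tenfold to check for inhibition.

Choose V1-V3 sequencing instead if your thesis needs community state types or the other bacteria present. It resolves all four with a curated vaginal database, but get a quote first, request 2 x 300 reads and check that your 27F variant covers Gardnerella. I'd skip V4, which separates these species poorly from close relatives.

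Freeze half of each extract so you can sequence later if money remains.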